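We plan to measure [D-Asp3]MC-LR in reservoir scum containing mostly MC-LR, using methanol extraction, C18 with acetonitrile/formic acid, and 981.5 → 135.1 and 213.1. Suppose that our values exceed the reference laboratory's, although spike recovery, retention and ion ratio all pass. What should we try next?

**Best answer:** All your identity checks rest on properties that close relatives can share. When several substances occupy one measuring window, the expected one gets credit for them all. In plasma separated by size, a lipid-linked oligonucleotide appears to ride on albumin, yet the peak can persist without albumin, possibly because other proteins of that size carry it.

Your window is one mass at one retention time. Extra occupants would push results upward, and recalibrating would leave the excess untouched.

MC-LR can be accompanied by dmAdda isomers, which lack a methyl on the Adda backbone. Two can elute within 0.05 min of your analyte, and they give both your fragments.

Reinject the real extracts, quantifying on 981.5 → 539.3 and qualifying on 375.2, which together locate the missing methyl. Confirm separation from [Dha7]MC-LR, which also gives 539.3 and elutes with MC-LR. Monitor 553.3, 361.2 and 585.3 for the dmAdda forms. If they explain the discrepancy, these three should peak under the analyte, while concentrations from 539.3 and 375.2 should agree and fall below that from 135.1.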